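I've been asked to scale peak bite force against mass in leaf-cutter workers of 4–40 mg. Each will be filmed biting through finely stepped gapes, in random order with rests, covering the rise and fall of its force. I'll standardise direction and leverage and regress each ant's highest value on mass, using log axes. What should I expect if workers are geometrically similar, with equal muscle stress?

Fatigue is the obvious objection, but rests and random order keep it from favouring any gape.

I am, though, comparing unlike animals on something that depends on posture. If I imposed one response on them all, its error would land in my slope, much as fixing noise too low makes a fitted energy curve invent wiggles. With bites, the best angle may change with size, so a shared force-angle curve can overcorrect small workers and tilt the exponent the wrong way.

That requires a peak inferred from an assumed curve. Mine will be observed, because every ant's series passes through its own maximum, wherever that lies. No assumed optimum enters the calculation.

Force should therefore follow muscle cross-section, giving an exponent near two-thirds under the stated assumptions. I'll regress the standardised maxima as planned, with no angle correction, and report the slope with its confidence interval.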